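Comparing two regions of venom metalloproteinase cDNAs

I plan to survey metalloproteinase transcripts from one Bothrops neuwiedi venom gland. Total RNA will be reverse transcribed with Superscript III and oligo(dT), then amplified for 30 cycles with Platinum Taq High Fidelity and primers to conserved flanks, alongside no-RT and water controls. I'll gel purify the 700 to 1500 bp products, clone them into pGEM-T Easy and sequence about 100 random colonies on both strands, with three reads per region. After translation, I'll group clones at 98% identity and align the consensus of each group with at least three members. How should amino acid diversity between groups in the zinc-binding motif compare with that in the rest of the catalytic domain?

Let's follow a transcript from gland to alignment. It starts in a gene family whose exposed protein surfaces diversify rapidly, while the zinc-binding motif, HEXXHXXGXXH, is tightly constrained. Three histidines hold the zinc, the glutamate supports catalysis and the glycine permits the necessary turn. We therefore begin with a real contrast, and ask whether processing could erase or invent it.

Oligo(dT) priming, primer matching and the 700 to 1500 bp cut each leave some transcripts behind. We may lose divergent members or longer P-III products, depending on where the primers sit. Cloning about 100 molecules and requiring three per group then drops rare variants. That narrows the population we describe, but both regions travel in the same insert, and primers in the flanks do not select on the motif itself. We would have to lose a large set of unusually motif-divergent transcripts to reverse the comparison, which is unlikely.

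During copying, a transcript can also acquire errors or switch templates. Roughly, we might expect up to a change or two per clone, well inside the 2% grouping allowance, and a consensus of three or more removes most of them. Chimeras are plausible after 30 cycles on related templates, but they mainly reshuffle existing residues, and individual ones seldom recur three times. They would matter for claims about natural recombination, but hardly for this contrast. Finally, grouping merges close variants while preserving the larger differences we are comparing.

We should therefore find clearly lower amino acid diversity in the zinc-binding motif than in the rest of the catalytic domain. The histidines, glutamate and glycine should be invariant or nearly so, with some substitutions at the X positions. Elsewhere we expect much more variation, especially in surface loops, around conserved cysteines and the Met-turn. We should express both as differences per aligned site, since the motif is only eleven residues long.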